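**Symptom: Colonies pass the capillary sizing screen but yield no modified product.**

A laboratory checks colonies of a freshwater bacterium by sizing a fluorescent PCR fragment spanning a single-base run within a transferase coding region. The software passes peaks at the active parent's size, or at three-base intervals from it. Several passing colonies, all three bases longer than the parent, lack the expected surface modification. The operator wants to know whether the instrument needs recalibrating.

Such peaks arise when replication slippage adds a whole codon, so the sizing may be correct. The frame survives, but the extra amino acid can disable the enzyme. How often this happens is unknown, as the evidence covers one enzyme.

**Remedy:** Pass only sizes with demonstrated activity, and flag other in-frame sizes as unresolved. For each, assay several independent isolates alongside parental and frameshifted controls, verifying the run by sequencing and confirming that the acceptor molecule is present. Pass that size if product consistently appears, and fail it if product is consistently undetectable.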